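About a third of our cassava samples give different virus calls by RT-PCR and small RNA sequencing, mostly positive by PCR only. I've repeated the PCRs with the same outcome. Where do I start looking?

Start with how the sequencing calls are made, because low-titre infections often give too few reads to assemble. Map the discordant libraries directly to local virus sequences, allowing one or two mismatches. Reads of 21 to 24 nt spread across the genome, well above negative controls, support infection. If reads are scarce, check depth and miRNA profiles, then deepen shallow libraries or remake poor ones. Viral small RNA yield also depends on host silencing, so even a good, deep library may miss an infection and should not overrule a verified PCR positive.

Next, consider contamination or off-target amplification, since both can survive repeat PCRs. Re-extract six to ten discordant samples alongside healthy cassava and blanks, use fresh reagents, and Sanger sequence the products. Positive blanks indicate contamination, while host sequence calls for new primers.

Use the same homogenate for both methods, as cassava viruses are patchy, and settle leftovers by RT-qPCR on another region. For sequencing-only positives, check primer mismatches and index misassignment.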